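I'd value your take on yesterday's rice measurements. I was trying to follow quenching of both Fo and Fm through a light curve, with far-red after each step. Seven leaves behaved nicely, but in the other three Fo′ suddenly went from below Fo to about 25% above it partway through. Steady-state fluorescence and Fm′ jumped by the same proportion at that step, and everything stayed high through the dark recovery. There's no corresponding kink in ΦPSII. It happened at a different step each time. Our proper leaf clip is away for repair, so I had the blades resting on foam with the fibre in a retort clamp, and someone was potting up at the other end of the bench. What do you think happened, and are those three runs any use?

Almost certainly the leaf and fibre moved closer together, probably when the bench was knocked. That multiplies every signal by the same factor, which cancels in ΦPSII.

ΦPSII, Fv′/Fm′, qP and qL remain usable with measured Fo′, as does everything before the jump. Later NPQ and quenching of Fo and Fm are wrong because they refer to the original dark readings. If the fibre also delivered actinic light, irradiance rose too, so treat those later steps cautiously.

You could divide later signals by the jump factor if the trace shows it cleanly, but Fo quenching is small enough that I'd use the seven good leaves and repeat three. Fix leaf and fibre to one rigid support with a spacer, on a quiet bench, and tap it while watching the signal before starting.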